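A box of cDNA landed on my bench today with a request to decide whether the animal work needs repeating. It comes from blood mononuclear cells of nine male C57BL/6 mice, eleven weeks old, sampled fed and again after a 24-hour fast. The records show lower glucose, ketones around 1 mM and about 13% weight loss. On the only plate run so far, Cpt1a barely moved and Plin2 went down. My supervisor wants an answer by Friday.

What stands out is that mouse blood cells are being judged by markers suited to human ones. After a day without food, mouse mononuclear cells tend to lower Plin2, with no clear induction of Cpt1a or Slc25a20. Why these PPARα targets behave differently in people is unknown. That plate gives me no grounds for a repeat, especially when the physiology says the animals fasted.

The informative test is repression of the SREBP-1 pathway, which follows the drop in insulin. I'll run Srebf1, Insig1 and Scd1 on the existing cDNA, subtract mean reference Ct from each target Ct, and subtract each animal's fed value from its fasted value. That gives ΔΔCt. If 2^(−ΔΔCt) is below one for all three across the group, we keep the samples. Mice that started low may fall less.

Labs have had mixed results with this pattern, so I'll check it in a few pairs first, making sure fed expression leaves room to measure a drop. A flat panel would send me to baseline feeding, assay sensitivity and cell proportions.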